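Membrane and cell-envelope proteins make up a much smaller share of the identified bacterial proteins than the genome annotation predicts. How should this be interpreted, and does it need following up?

This is usually expected and needs following up only if the envelope matters to your question. About 20 to 30% of bacterial genes encode integral membrane proteins, but many are scarce or unexpressed in a given condition. They also dissolve poorly and yield few detectable tryptic peptides, so failure to identify them is not evidence of absence.

A short check of the existing data will show whether your bias is ordinary.

1. Classify the identified and predicted proteins with the same tools, such as DeepTMHMM and SignalP. Losing mainly small proteins and those with many transmembrane helices is typical.

2. Look for abundant envelope proteins, such as SecY, YidC, substrate-binding lipoproteins and, in Gram-negatives, OmpA and porins. If most are weak or missing, suspect extraction.

3. Compare the envelope share of total intensity across samples. A consistent bias generally allows relative comparisons, whereas one that varies by batch can mimic regulation.

If these look reasonable and your interest is general physiology, state the limitation and carry on. If you need better coverage, work through the following.

1. Disrupt the cells mechanically and extract in 2 to 4% SDS before any clearing spin, since discarding the insoluble pellet is a common way to lose membranes. Clean up by SP3 or S-Trap.

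2. Digest with Lys-C and trypsin in 1% sodium deoxycholate, then remove it by acidification and ethyl acetate extraction, which helps retain hydrophobic peptides.

3. Enrich membranes from a cleared, detergent-free lysate at 100,000 g for an hour. A wash in cold 0.1 M sodium carbonate reduces soluble contaminants, although it also strips peripheral proteins.

4. Add a separate chymotrypsin digest for very hydrophobic proteins, or use cell wall digestion for covalently anchored Gram-positive proteins.

For a few specific proteins, targeted PRM is often quicker. Even an excellent preparation is unlikely to match the genome's proportion, so published proteomes of related organisms are the fairer benchmark.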